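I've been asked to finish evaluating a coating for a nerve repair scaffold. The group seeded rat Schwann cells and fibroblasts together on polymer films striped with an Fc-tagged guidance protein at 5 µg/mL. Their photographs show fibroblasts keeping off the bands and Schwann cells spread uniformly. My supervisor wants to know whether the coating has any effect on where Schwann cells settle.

I can't say no yet. Enough protein to repel fibroblasts may be too little to hold Schwann cells in place. I'll coat films at 25 and 5 µg/mL side by side, with Fc controls matched for molarity and antibody. Then I'll compute D_on/(D_on + D_off) from each cell type's density, looking for Schwann cells to rise above 0.5 while controls stay there. The fivefold jump is borrowed from sparse evidence in neurons, so these films must show whether it helps on our polymer.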